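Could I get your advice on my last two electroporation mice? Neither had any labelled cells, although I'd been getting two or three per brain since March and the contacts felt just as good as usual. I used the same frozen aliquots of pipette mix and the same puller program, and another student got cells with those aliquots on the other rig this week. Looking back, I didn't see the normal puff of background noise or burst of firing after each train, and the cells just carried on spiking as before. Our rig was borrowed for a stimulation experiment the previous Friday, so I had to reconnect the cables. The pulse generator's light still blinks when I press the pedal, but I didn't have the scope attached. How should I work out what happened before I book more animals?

The pulses probably aren't reaching the pipette after the recabling. Unperturbed spiking fits that, and the blinking light only confirms triggering.

Trace the cables from generator to amplifier or isolator to pipette, comparing with the working rig. Then check what the borrowers may have changed: output enable, external command switch, current versus voltage mode, range, polarity and pulse width. Check any isolator battery too.

With a pipette in saline, put a 10 kΩ resistor in the ground return and scope across it. A 10 V pulse through 10 MΩ should give about 10 mV. If it's missing, work back towards the generator until it appears.

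Once the amplitude, polarity and timing are right, book one mouse and look for the usual burst. Photograph the cables and settings for next time.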